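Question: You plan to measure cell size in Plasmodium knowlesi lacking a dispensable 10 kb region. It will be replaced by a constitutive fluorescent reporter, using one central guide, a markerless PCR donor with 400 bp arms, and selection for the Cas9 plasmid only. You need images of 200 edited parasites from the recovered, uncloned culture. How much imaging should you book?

Model answer: The booking depends on a frequency that is usually guessed from a different setting. Such guesses retain that setting's characteristics. Thus purified StayGold monomers promise more brightness than they deliver in zebrafish embryos, for reasons unknown, and laser power gets set too low. Here the guess comes from organisms where editing almost vanishes kilobases from a cut. Assuming 1% or less would mean imaging at least 20,000 parasites, and might get the project dropped.

In P. knowlesi the fall is much shallower, and longer arms reverse much of it. With each arm 5 kb away, this donor should give about 14%, so roughly 1,400 parasites would suffice, though yields vary widely. Arms of 800 bp should give about 55%, reducing the task to around 400. I would extend the arms and keep one guide. Because these figures describe just one locus, I would count the fluorescent fraction after two to three weeks of recovery, and book time for 200 divided by that fraction.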